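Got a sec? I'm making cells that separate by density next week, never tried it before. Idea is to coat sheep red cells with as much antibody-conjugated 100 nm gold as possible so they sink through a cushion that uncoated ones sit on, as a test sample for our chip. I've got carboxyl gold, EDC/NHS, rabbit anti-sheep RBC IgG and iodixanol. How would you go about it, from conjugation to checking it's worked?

Aim for a few hundred particles per cell. Sheep red cells are about 1.10 g/mL, and each 100 particles adds roughly 0.03 g/mL. The main risk is agglutination, so keep cells dilute and gold in excess.

1. Exchange the IgG into amine-free buffer without carrier protein.
2. Activate 1 mL of OD 20 gold in 10 mM MES, pH 5.5, with about 0.2 mg fresh EDC and 0.4 mg NHS for 20 minutes.
3. Pellet at about 1,500 g, resuspend in 5 mM phosphate, pH 7.4, and add 30 to 50 µg IgG for two hours.
4. Quench with Tris, block with BSA and wash three times, since free IgG competes. A blue-grey colour means aggregation.
5. Drip a million washed cells into 1 mL of gold in PBS/BSA, trying OD 0.2, 1 and 5 (roughly 1,000 to 25,000 particles per cell). Rotate for an hour.
6. Layer over isotonic 25% iodixanol, about 1.135 g/mL, and spin at 800 g for 15 minutes in a swinging bucket.
7. Count interface and pellet cells, alongside uncoated and BSA-gold controls. Free gold pellets too, so use darkfield microscopy to confirm single, brightly coated cells.

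Test uncoated cells on 20, 25 and 30% cushions beforehand and choose the lightest that holds them. If coated cells clump, dilute them tenfold during labelling. If they float, try more gold or 150 nm particles, which weigh over three times as much. A second round with fresh conjugate may also help, since the particles that bind well can run out while plenty of gold remains free.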